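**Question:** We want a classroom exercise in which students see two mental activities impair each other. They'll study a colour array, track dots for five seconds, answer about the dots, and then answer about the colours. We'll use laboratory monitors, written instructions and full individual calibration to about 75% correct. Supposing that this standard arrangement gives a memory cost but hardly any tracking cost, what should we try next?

**Best answer:** The usual suspect would be tracking that is too easy, but your calibration already keeps it well below ceiling.

What stands out is that one activity is an interlude in the other. When people carry something through an intervening job, they probably give that job first call on their effort, and whatever they are carrying takes the damage. Competition can therefore look one-way even if both activities need the same resource.

Your students would be carrying colours through a tracking interlude. The exercise would tend to understate what tracking loses, and might teach them that it comes free.

Tracking nested in a memory delay can escape a measurable cost despite calibration and despite being answered first, so change the schedule:

- Present the colours and ringed targets together for about 1.2 seconds.
- Remove the rings and leave the discs white and stationary while the dots move.
- Stop the motion, ring one dot and restore the colours simultaneously, changing one colour on half the trials.
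- Only then reveal which single, randomly selected answer is required.

The evidence comes from few observers, and individual tracking costs can be hard to detect, so pilot it before class. Allow roughly 250 responses per task and load for each student, using identical displays in the single-task blocks.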